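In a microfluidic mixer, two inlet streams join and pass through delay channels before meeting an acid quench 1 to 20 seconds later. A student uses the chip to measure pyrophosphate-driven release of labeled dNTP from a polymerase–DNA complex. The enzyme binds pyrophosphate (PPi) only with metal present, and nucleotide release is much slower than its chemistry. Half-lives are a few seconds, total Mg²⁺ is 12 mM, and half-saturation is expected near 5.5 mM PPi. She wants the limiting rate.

1. How high should her titration go?

She should reach 11 mM, twice the expected midpoint. Stopping at Mg-PPi solubility, around 5 mM, would miss most of the curvature.

2. How can the chip handle that concentration?

One inlet carries PPi with the complex, and the other carries Mg²⁺. Quenching then precedes precipitation, which takes approximately 30 seconds. She should verify that the channels stay clear.

3. Should she adjust rates for calculated metal occupancy?

No. Slow release masks moderately slower chemistry, so she should fit the measured values directly and check that they follow one hyperbola.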